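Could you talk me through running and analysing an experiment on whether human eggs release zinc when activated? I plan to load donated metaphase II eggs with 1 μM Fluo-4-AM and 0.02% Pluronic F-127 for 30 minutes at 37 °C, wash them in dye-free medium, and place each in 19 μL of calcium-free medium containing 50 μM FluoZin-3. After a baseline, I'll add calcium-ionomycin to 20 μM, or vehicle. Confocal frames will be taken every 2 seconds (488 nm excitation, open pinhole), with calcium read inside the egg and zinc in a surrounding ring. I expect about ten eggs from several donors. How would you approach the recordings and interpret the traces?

Let's follow the zinc from its cortical vesicles. Ionomycin releases stored calcium even in calcium-free medium, triggering exocytosis. Some zinc stays in the egg or binds the zona, and the rest diffuses out to meet FluoZin-3. Chelators or albumin could intercept it, so we use medium without EDTA and with minimal protein. Bound dye then diffuses beyond our ring, making the signal a transient, relative measure.

Could Fluo-4 masquerade as zinc? Both dyes share a channel, and the open pinhole admits blur. But washed, de-esterified Fluo-4 stays largely inside, and any leakage is hugely diluted against 50 μM FluoZin-3. Optical spill should hug the egg and copy its trace, whereas secreted zinc spreads outward, so we are unlikely to confuse them. An egg imaged without FluoZin-3 would measure that spill.

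Could the added calcium light up FluoZin-3? Its zinc selectivity makes that minor, and addition artefacts would also appear far from the egg.

So we record a baseline, add ionomycin or vehicle gently, and keep the ring just outside the zona. We subtract distant background and plot each region's change relative to baseline, reporting peak and delay per egg. We expect a calcium rise followed within seconds by an extracellular burst, absent with vehicle, and can read that as activation-induced zinc release.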